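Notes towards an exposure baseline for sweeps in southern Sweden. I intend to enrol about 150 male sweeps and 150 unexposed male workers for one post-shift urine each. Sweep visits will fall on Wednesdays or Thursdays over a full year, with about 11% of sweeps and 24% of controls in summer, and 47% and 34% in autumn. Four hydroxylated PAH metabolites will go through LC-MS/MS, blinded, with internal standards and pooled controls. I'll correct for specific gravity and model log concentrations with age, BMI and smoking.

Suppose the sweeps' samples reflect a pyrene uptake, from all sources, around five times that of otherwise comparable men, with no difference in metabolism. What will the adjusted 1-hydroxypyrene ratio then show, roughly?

Your signal reflects pyrene absorbed over roughly the past day or two, so sampling dates deserve a look. The groups differ by 13 percentage points in both summer and autumn. Even if autumn levels were double summer levels, that imbalance would shift the geometric mean ratio by only about 9%. With no occupational exposure at all, you would see a ratio near 1.1, nowhere near five. Wednesday or Thursday sampling captures sweeps after several working days, while controls have little reason to vary by weekday.

Tobacco and grilled food produce the very same metabolite, but your fivefold figure already includes all sources, and you adjust for smoking. Urine matrix could suppress the signal or add an interfering peak, but chromatography, selective mass transitions and internal standards should keep that error small. Provided the conjugates are hydrolysed and control levels are quantifiable, there is little to compress the contrast.

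With equal metabolism, excretion should scale about proportionally with uptake. Expect an adjusted geometric mean ratio of about five, a natural-log coefficient near 1.6, with sampling error giving roughly four to six. Adding season to the model should barely move it.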